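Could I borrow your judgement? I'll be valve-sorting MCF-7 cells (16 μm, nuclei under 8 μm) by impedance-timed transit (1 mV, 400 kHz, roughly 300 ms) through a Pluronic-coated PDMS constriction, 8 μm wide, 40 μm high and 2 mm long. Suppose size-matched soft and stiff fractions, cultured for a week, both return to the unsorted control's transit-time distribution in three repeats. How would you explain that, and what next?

I first ask what sets transit time. It reflects deformability, but also size, wall friction and flow. Size matching removes the main confounder, Pluronic limits adhesion, and nuclei narrower than the gap should leave the cortex and cytoplasm doing most of the resisting.

Could sorting kill cells and leave an unrepresentative remainder? A millivolt is hundreds of times below the membrane voltage needed for electroporation. The squeeze is brief, spares the nucleus and leaves room to bulge vertically. Erasing a stable difference would take heavy, selective losses, which seem unlikely unless the valves routinely close on cells.

What would I see if the fractions had never really differed? Tails selected through flow fluctuations or position in the channel would also match the control on remeasurement. Some such regression is inevitable, but a stable difference should still leave a residual separation unless scatter dominates. Compressing cells to half their diameter should give a real mechanical signal, although day-seven data alone cannot establish its size.

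My likeliest reading is that you sorted temporary mechanical states rather than heritable soft and stiff subpopulations. Cortical tension, cytoskeletal organisation and cell-cycle position all change, and a week allows several divisions to remix them. Next I would rerun the fractions promptly after sorting, then at roughly 6, 24, 48 and 96 hours, alongside mock-sorted cells, recording size and viability. An initial separation that decays would confirm this and measure its lifetime. No initial separation would mean measurement scatter or a state too fleeting to sort usefully.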